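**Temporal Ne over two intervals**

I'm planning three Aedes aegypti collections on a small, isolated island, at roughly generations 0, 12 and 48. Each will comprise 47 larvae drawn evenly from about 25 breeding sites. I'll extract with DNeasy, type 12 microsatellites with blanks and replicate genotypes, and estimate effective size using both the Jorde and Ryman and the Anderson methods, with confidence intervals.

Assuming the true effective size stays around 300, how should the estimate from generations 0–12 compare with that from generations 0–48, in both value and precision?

The comparison turns on how much drift accumulates relative to sampling noise. At an effective size of 300, the standardised variance from drift is about 0.02 after 12 generations and 0.08 after 48. Two samples of 47 contribute about 0.021 in either case. Both methods account for that noise, but the signal only matches it over the short interval and is nearly four times larger over the long one.

Larvae sharing a container may be siblings, adding variance that would be read as drift. If every site gave you a full-sibling pair, the extra would be roughly 0.01, lowering the estimates to about 200 and 265. That is a pessimistic case, since you take only about two larvae per site and Aedes aegypti females spread their eggs among containers. If a quarter of the pairs were siblings, you would get roughly 265 and 290, a small difference beside the uncertainty.

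The longer interval also allows rare alleles to be lost, which can bias temporal estimates. However, 48 generations costs only about 8% of heterozygosity at this size, so the signal is far from saturating.

You should expect both estimates to be around 300, with 0–48 clearly more precise. Assuming about 50 independent alleles, rough 95% intervals would be 140 to 800 for 0–12 and 180 to 480 for 0–48. The short-interval estimate will wander more, and its upper limit could be very large if your loci are less variable. The two methods should broadly agree, and a modest gap between intervals would not indicate a change in population size.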